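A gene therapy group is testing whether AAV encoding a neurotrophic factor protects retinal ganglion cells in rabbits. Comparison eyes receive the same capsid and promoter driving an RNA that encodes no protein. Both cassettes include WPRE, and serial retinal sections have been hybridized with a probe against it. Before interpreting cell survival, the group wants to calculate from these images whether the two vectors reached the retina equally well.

Imagine two cells holding equal numbers of vector genomes. In one, coding RNA accumulates throughout the cytoplasm. In the other, RNA with no open reading frame is probably retained or cleared, leaving a few spots. The probe detects RNA, so identical delivery produces unequal signal.

Now tile a retina with each kind of cell. Mean intensity and positive-pixel area are both lower in the spotted retina, which seems underdosed. Neither extra control vector nor neuron loss in the coding group need close that gap. Yet the boundary enclosing labeled cells is the same in both retinas, so that is the thing to measure.

Calibrate detection to single spots using pilot sections and uninjected eyes. Trace the boundary through the series, then divide the enclosed target area by the whole target area. Since this gives extent rather than copy number, establish equal amounts by measuring vector DNA in separate retinas before cells are lost.

The premise has only slim support, from brain tissue, and these measures are unvalidated. Confirm spots versus filled cells in magnified, nuclear-counterstained retina. A GFP control encodes protein and falls outside this argument.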